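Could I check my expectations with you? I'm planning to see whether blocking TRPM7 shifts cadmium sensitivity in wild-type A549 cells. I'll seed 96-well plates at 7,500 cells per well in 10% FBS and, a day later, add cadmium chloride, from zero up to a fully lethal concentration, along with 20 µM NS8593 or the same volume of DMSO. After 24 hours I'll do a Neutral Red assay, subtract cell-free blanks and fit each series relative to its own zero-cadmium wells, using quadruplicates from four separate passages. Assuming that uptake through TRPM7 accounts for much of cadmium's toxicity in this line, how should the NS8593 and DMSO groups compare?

Neutral Red reports living cells by their lysosomal dye uptake, and NS8593 should reduce cadmium entry through TRPM7, so more cadmium should be needed for the same injury. Might the blocker itself lower the signal? It could slow growth somewhat over 24 hours, but each series is scaled to its own zero-cadmium wells, so that loss divides out. It would have to wipe out most of the cells to spoil the fit, which is unlikely at 20 µM for a day.

So I'd expect the NS8593 curve to lie to the right of DMSO, with a higher LC50 and the clearest protection at intermediate doses. Both start at 100% and should approach zero with enough cadmium.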